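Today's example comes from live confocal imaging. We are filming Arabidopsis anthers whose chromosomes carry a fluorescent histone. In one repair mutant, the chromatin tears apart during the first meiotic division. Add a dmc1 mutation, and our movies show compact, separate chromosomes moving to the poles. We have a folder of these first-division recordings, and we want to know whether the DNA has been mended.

These pictures arise because the histone marks chromatin, whether or not its DNA is continuous. Pieces tethered to a sister, probably by cohesion, can travel as one body. So keep filming through anaphase II, when sisters finally separate. Divide cells with fragments by cells followed to that stage, and compare with both single mutants imaged identically. Then count seeds, expecting full rescue to reach only the modest dmc1 yield. Provided breaks do form, late fragmentation as rare as in dmc1 supports repair. A tidy first division cannot establish it.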